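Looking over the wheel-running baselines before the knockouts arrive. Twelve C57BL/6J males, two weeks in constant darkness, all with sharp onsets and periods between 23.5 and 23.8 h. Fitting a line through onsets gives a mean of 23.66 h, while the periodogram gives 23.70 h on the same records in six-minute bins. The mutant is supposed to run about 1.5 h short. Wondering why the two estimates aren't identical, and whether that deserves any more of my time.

Nothing is wrong, and this doesn't need more of my time. The gap is 0.04 h, or 2.4 minutes, and the effect I'm looking for is nearly forty times larger. Both estimates are typical of C57BL/6J.

I shouldn't expect identical numbers, because the line fit uses only the start of each night's running, while the periodogram uses the whole activity profile. If the active phase lengthens a little in darkness, the onsets give a slightly shorter period. A chi-square periodogram on six-minute bins also usually tests periods in 0.1 h steps, so the gap is less than half a step.

I'll commit now to onset fitting as the primary measure, using the same window for every mouse, say days 4 to 14 of darkness, and scoring blind to genotype. The periodogram stays as a cross-check, and I'll use it for both groups if the mutants' onsets are too ragged to fit.

Before they arrive, I'll set the search range to about 18 to 28 h so it comfortably covers the expected 22.2 h. Their onsets should come about 1.8 h earlier each day, which can confuse automatic detection, so I'll check the picks on actograms replotted at each animal's own period. Wild-type littermates will be the comparison group, and these baselines tell me the rig is ready.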